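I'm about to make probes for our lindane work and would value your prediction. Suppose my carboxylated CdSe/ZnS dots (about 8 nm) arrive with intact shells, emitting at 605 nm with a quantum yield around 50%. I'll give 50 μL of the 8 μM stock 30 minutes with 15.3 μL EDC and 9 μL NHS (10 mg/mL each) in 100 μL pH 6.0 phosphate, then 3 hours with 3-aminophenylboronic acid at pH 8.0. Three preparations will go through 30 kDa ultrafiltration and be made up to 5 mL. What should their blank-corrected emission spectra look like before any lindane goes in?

Let's put the amounts on the board first. We have 0.4 nmol of dots and about 0.8 μmol each of EDC and NHS, so roughly 2,000 of each per dot, at 4–5 mM. That is an ordinary activation. With full recovery, each 5 mL preparation would be 80 nM.

Could the chemistry etch the crystals? The emission colour is set by the CdSe core, which sits beneath intact ZnS and an organic coating. A substantial blue shift or collapse would require attack through those layers, typically by strong acid, oxidants or aggressive metal-binding reagents. We have a few hours at pH 6 to 8 with reagents that act on the outer carboxyl groups, so that is very unlikely. The attached aromatic groups may quench somewhat, but the shell limits charge transfer, and aminophenylboronic acid has no absorption near 605 nm to accept energy.

Could we lose the dots instead? Activation temporarily removes some stabilising charge, which can cause clumping and sticking to the filter. However, unreacted esters hydrolyse back to carboxylates at pH 8, and our ligand has only one amine, so it won't readily bridge particles. Dots of 8 nm are well retained by a 30 kDa membrane while the small reagents pass. Losing most of the signal would take heavy precipitation or drying on the membrane, whereas modest handling losses are much likelier.

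So we should see three strong, closely matching spectra, each with one narrow, nearly symmetric band within a few nanometres of 605 nm. The width should resemble the stock's, roughly 25–35 nm, with no new broad red tail. As a rough estimate, intensity will be half to nearly all that of equally diluted stock, with more variation between preparations in height than in position. Comparing at matched absorbance will separate recovery from quenching, although the spectrum alone won't prove that coupling worked.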